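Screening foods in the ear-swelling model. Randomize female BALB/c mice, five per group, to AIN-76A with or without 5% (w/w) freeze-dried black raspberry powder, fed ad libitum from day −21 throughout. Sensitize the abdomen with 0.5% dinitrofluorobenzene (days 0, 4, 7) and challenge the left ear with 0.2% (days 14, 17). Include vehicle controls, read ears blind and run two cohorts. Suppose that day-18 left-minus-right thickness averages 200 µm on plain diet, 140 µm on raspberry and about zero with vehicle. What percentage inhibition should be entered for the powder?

Let's start with what the subtraction gives us. Taking left minus right removes each mouse's baseline ear thickness, and the vehicle group sits at about zero, so solvent and handling add nothing we need to remove. That leaves 200 µm of hapten-induced swelling on plain diet and 140 µm on raspberry.

Could some of that swelling be direct irritation? Dinitrofluorobenzene is an irritant as well as a sensitizer, and vehicle alone won't separate the two. But 0.2% is a conventional challenge dose, and in repeatedly sensitized mice we expect the immune response to dominate. If, for illustration, 20 µm were irritation in both groups, we would get 60 over 180, or 33%, which tells the same story. We would need unsensitized, challenged mice only to claim a strictly antigen-specific figure.

We might also wonder whether adding powder changes nutrition enough to weaken the response. Replacing 5% of a complete diet is a small dilution, and the mice eat freely, with three weeks to adjust. It would take substantial undernutrition to explain a 60 µm drop, which is unlikely here and would show in their body weights.

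So we calculate 100 × (200 − 140) / (200 − 0) and enter 30% inhibition of day-18 ear swelling for 5% dietary black raspberry powder. Because feeding ran throughout, that figure covers any effects on sensitization and elicitation together.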